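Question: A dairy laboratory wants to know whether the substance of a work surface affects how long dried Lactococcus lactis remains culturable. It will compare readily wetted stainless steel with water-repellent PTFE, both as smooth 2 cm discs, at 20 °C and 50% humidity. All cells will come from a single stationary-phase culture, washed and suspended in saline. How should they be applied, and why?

Model answer: Growth phase strongly affects tolerance of drying, but one culture supplies every disc, so it cannot bias the comparison. What remains unequal is the space over which the liquid will settle. When a sample spreads on one material and draws together on another, changing the material also changes the crowding of the residue, and crowding can itself prolong survival. Dried virus on glass behaves this way.

With ordinary drops, the cells on PTFE would be the crowded ones, and PTFE might wrongly be judged the more hospitable substance. For bacteria on these materials that is a suspicion, and the size of any effect must be measured.

The design should therefore fix viable cells per wetted area, and also vary it on purpose. Ideally, the same dose and volume would cover the same marked circle on each disc, but saline is likely to retract on PTFE. In that case, photograph 2 µL drops beside a scale and set each concentration to target density × footprint / drop volume, ignoring the area of the disc. Start several logs above detection, and report the differing doses and drying times. Add discs of each material at one tenth of the density, which should lose viability faster if crowding protects these cells. Judge steel against PTFE only where their densities match.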